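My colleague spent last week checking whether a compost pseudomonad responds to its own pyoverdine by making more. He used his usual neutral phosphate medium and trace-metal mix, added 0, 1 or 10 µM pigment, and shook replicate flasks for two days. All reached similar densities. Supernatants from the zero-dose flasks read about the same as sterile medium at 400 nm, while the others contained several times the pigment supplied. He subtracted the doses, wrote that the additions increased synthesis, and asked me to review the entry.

His comparison is sound. The thing to look for in this assay is an untreated control that is already producing heavily. That can happen with 2 µM ferric chloride in aerated, neutral phosphate, where cells are short of iron. Added pyoverdine then supplies iron and may appear to suppress synthesis. In that event, one repeats the work with fresh 2 µM ferrous sulfate, added after the pyoverdine, to obtain a repressed baseline.

His zero-dose cultures, however, grew normally and read like the blank. Whatever iron his mix provides, the baseline is already low, so there is no background production to hide or reverse the response. Replacing the iron source would solve nothing here.

He should keep his calculation: divide blank-corrected absorbance by 0.019 for a 1 cm path, subtract the added concentration, and report net µM with the spread among replicates. His statement that the additions increased synthesis in this medium can stand. It makes no claim about mechanism, which is appropriate, since distinguishing receptor signaling from effects on iron availability would take separate controls.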